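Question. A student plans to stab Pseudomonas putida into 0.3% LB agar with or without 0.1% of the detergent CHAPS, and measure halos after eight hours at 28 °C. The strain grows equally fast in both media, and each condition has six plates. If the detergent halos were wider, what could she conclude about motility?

Model answer. Equal growth rates dispose of the obvious worry, faster multiplication. However, the treatment is mixed into the material that converts movement into a reading, and altering that conversion can mimic a biological change. Immunologists meet this when rapamycin seems to impair antigen processing, yet also lowers T-cell responses to peptide needing no processing, possibly by suppressing the readout generally.

Here the gel does the converting. If weakened, it would probably resist swimmers less, exaggerating motility.

She could conclude only that spreading increased. Limited evidence shows that bile salts, even at 0.1%, can soften 0.3% agar; whether CHAPS does needs checking. She should compare bead sinking in sterile gels at 28 °C and match firmness if necessary. Pre-exposed cells on plain plates avoid softening but may recover, so she should also film swimming in broth with and without CHAPS.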